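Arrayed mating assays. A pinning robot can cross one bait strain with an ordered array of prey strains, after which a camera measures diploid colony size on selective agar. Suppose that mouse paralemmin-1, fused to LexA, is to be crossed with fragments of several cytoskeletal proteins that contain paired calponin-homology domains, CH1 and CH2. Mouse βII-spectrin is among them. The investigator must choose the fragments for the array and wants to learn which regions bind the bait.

Arrays are usually filled with fragments cut at annotated domain boundaries, yet such fragments can retain an element that suppresses their signal. Robotic replication merely repeats the underestimate. With this bait, βII-spectrin 1–411 is silent, and removing CH1 to give 169–411 yields a weak signal. Removing the first CH2 helix as well, to give 185–411, yields a strong one.

Use 185–411 for spectrin, with 169–411 beside it. The gain is not established for the other proteins, but extra positions cost little. For each, mark the helices and array two preys with the same far end, one keeping CH2 whole and one beginning just after its first helix.

Mate all of them to both the bait and an empty-vector strain. Pin onto increasing concentrations of 3-aminotriazole to separate weak from strong signals, and blot for prey levels.

Drop any cut prey that grows with empty vector, and repair the expression of any scarce intact prey before interpreting the difference. Where the two match, retain the intact domain. Where only the cut prey is strong at comparable levels, map with it and seek confirmation with intact protein.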